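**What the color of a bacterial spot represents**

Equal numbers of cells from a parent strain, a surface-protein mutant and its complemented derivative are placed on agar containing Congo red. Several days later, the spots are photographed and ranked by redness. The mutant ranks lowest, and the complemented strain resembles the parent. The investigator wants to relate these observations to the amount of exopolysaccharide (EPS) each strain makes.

Roughly, color reflects cell number multiplied by EPS per cell. Cell number depends on survival and growth, which routine Congo red concentrations can reduce in envelope mutants. Either factor can therefore produce pallor, and complementation restores both.

To separate them, plate dilutions with and without dye and calculate, for each strain, E = colony-forming units per mL with dye / those without. E(parent)/E(mutant) gives fold sensitivity. Then assess EPS separately with calcofluor white and trypan blue, confirming comparable growth. Reduced E with normal staining indicates dye sensitivity without a detectable EPS defect.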